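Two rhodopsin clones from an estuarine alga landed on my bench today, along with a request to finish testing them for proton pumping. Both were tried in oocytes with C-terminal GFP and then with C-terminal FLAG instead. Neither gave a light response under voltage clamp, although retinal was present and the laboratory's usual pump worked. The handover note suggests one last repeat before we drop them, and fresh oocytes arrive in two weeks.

The FLAG result looks like an independent check, but both designs put something directly on the C terminus. Even a short epitope there can wipe out photocurrent. Another repeat would preserve that ambiguity, so I will spend the fortnight cloning.

Each candidate needs a version with its natural end and no tag. That could still reach the membrane too poorly to measure, so each also needs a version built for delivery. I will remove any predicted targeting peptide and put residues 1–105 of the rat gastric H+/K+-ATPase β-subunit, then ten N-terminal residues of Coccomyxa rhodopsin, in front. Behind the candidate go the Kir2.1 Golgi trafficking signal, eYFP and the Kir2.1 ER export signal.

Old and new constructs must share oocyte batches with our usual pump. If simply losing FLAG brings current back, I can blame the tag. I cannot assume this layout will transfer, given how little it has been tested beyond one protein. If all versions remain quiet, I will assay the untagged proteins another way before we abandon them.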